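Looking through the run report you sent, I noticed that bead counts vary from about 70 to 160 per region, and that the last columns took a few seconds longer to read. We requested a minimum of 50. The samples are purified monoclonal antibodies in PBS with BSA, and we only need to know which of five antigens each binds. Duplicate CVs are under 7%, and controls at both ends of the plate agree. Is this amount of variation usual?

Yes, that's entirely usual, and the run looks good. Counts of 70 to 160 reflect small differences in bead stock concentration, pipetting and recovery after washing. The reader generally keeps collecting until the scarcest region reaches its target, so the others overshoot. Every region cleared your minimum of 50, which is enough for a stable median.

The extra few seconds in the last columns most likely come from beads settling while the plate waits, or slightly fewer beads in those wells. With duplicate CVs under 7% and controls agreeing at both ends, there's no sign that it affected the signal.

You can go ahead and assign each antibody to its antigen by comparing its median fluorescence with the negative control for that region. There's no need to rerun or correct for bead count. Next time, mixing the bead stock as you dispense and shaking the plate just before reading may even out the read times.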